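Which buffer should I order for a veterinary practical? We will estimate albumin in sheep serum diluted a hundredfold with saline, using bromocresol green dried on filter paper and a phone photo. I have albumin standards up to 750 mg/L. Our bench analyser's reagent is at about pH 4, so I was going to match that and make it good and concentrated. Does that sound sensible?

Best answer: Move up to pH 5, using just 10 mM citrate with 2.5 mM dye. On paper, that can make the calibration two to three times steeper than the analyser's pH would, even if the blank looks greener. Concentrated buffer works against you, flattening the curve and eventually bending it.

The evidence is slim and concerns bovine albumin, so check with sheep albumin. Run triplicate curves at pH 4, 5 and 6 together, read the red channel at 15 minutes, and pick by slope and linearity. Then tune the citrate and verify recovery from spiked, diluted serum.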